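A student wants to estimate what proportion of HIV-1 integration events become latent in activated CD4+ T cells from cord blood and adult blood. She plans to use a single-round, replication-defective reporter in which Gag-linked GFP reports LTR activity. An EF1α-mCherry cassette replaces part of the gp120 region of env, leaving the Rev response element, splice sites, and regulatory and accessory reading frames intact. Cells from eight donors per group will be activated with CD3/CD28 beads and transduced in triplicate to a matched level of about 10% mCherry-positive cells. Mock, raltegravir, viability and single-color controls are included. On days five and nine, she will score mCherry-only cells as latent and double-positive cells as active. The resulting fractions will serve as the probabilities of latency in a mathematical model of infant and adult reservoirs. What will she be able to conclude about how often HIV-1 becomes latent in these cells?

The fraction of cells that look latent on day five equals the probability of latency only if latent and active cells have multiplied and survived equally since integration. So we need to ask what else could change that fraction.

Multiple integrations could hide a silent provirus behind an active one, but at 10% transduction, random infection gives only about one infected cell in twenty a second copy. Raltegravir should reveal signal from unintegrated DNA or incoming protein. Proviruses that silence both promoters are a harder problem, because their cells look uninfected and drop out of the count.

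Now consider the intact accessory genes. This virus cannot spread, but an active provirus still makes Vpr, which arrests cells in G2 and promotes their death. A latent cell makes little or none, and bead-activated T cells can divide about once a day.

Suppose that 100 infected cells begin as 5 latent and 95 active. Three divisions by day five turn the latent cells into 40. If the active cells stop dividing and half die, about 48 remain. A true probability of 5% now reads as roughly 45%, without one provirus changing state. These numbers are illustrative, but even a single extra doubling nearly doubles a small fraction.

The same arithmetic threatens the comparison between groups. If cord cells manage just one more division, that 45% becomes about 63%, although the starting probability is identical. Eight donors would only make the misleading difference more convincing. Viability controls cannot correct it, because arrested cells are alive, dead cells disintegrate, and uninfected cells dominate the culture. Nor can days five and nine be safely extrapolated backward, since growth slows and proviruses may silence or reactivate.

Absolute counts from day two would help account for unequal growth, but would even the starting fraction be that of HIV-1? That requires normal amounts of Tat, to drive the LTR, and Rev, to export the RNA that makes Gag-linked GFP. Both are made by splicing out an intron that includes the gp120 region, exactly where her EF1α cassette sits. An extra transcription unit there could lower their expression with every reading frame intact. Cells would then look latent because of the vector's design, consistently across donors and on both days.

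As planned, she can conclude only how often this particular reporter is silent in surviving marked cells, which may considerably overestimate latency. Reports on such designs disagree, so the defect needs checking in hers. Before modeling, she should measure spliced tat/rev RNA relative to gag after transfecting the reporter alongside its single-round parent lacking the cassette. If expression is clearly reduced, she should collect her estimates with a validated reporter whose cassette lies outside that intron.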